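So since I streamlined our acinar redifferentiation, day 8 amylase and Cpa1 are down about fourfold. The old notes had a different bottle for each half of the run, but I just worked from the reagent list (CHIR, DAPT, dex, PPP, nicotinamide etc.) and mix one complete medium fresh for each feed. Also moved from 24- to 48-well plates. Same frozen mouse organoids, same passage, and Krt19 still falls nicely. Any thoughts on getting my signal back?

My bet is that you've merged two sequential media into one, so dex and PPP now stay on throughout. They start redifferentiation but then blunt the late rise in enzyme expression, and a reagent list hides that timing. Krt19 falls on either schedule, so it won't warn you that maturation has stalled.

Give both for days 0 to 4 only, typically 10 µM dex and 0.2 µM PPP, and keep CHIR, DAPT, nicotinamide and the rest through day 8. Confirm the concentrations and switch day against the old notes, since your version may differ. If they are incomplete, check the source protocol or ask whoever wrote them. At the switch, rinse twice with warm base medium for five to ten minutes each, because the matrix retains compounds.

The plate change is the less likely cause, but it could matter if the same number of organoids now gets half the medium. Scale everything together, for example from a 40 to 50 µl dome in 500 µl to a 20 to 25 µl dome in 250 to 300 µl at the same seeding density. Fill the outer wells with PBS to limit evaporation.

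One run should settle it. From a single thaw, compare staged and combined media in both plate formats, with three wells each. Collect at day 0, the switch and day 8 for amylase, Cpa1, Ptf1a and Krt19, and rerun some old successful cDNA alongside to exclude a qPCR shift. If staging rescues amylase and Cpa1 in both formats, keep the 48-well plates. If even the original setup stays low, replace the dex and DAPT stocks and check whether your matrix or supplement lot changed.

You can still keep most of the convenience by making one shared base and freezing a dex/PPP mix in single-feed aliquots to add on days 0 and 2.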